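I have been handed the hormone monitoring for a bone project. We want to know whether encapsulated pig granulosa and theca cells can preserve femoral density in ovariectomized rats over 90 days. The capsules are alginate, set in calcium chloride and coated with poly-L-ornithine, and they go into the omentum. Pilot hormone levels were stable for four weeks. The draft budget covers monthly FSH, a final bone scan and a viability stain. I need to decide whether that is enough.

What the bone depends on is estradiol, and this budget never measures it. Output from these capsules can fade from roughly day 40-60 despite suppressed gonadotropins, level progesterone and healthy explants. Inhibin may help hold FSH down, which makes FSH a poor proxy. My first request is therefore weekly estradiol, with the other hormones, until day 90.

I would also like a strontium-gelled arm beside the calcium one, after piloting integrity, viability and secretion. Strontium may prevent the fade, though support is thin. It also acts on bone, so each gel needs its own empty-capsule group, in addition to ovary-intact rats.

I will save early and late explants for von Kossa staining. Mineral and an isolated estradiol loss confined to calcium would point to the gel. Loss in both arms, or climbing progesterone, would send me to cell death, oxygen supply and luteinization.

I cannot assume a decline, since calcium performs differently between labs and nobody knows why. These expectations also come from same-strain rat cells. Pig cells add the risk of rejection, so I must establish their trend myself.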